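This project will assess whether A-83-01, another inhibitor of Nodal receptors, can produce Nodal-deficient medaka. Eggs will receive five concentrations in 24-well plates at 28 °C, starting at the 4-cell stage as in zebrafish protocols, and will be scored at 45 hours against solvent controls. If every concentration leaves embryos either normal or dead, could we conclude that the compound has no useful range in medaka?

The proposed conclusion covers every way of using the compound, yet the design samples a single starting stage, chosen in a different animal. When survival depends on age at exposure, an unsuitable start can make a serviceable reagent appear merely toxic.

Here all five concentrations reach medaka during cleavage. With SB-505124, which targets the same receptors, that timing works in zebrafish but is reported to make medaka disintegrate. The cause is unknown, so it need not extend to A-83-01. It is nevertheless grounds to suspect a false rejection, and your result would show only that these doses fail from the 4-cell stage.

Please cross the concentrations with starts at the 4-cell, morula and blastula stages, recording survival and defects as separate outcomes. Include SB-505124 as a positive control, withholding it until the blastula stage (stages 10–11, about 6–8 hours). Added then at only 7.5 µM, it leaves medaka intact, with somite loss, severe nervous system defects and often cyclopia. If timing is also the obstacle for A-83-01, a blastula start should yield similar embryos at a dose that destroys younger ones.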